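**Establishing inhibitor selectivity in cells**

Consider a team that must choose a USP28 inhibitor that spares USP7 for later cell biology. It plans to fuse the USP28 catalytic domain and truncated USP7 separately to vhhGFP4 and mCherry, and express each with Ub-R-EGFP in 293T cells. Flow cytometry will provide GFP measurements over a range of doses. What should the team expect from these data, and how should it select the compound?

Most people would first scale each signal to a nanobody-only control and choose a compound that dims the USP28 cells while leaving the USP7 cells bright. This can create false selectivity. With this USP7 fusion, potent inhibitors can look nearly inactive, and a dead enzyme can stabilize the reporter almost as well as a live one. The nanobody alone is an inadequate baseline, since it omits the enzyme's bulk and binding surfaces along with its activity.

The effect depends on tight binding, although whether shielding or residual catalysis sustains the signal under drug is unsettled. The essential step is to weaken the tether with the vhhGFP4 mutation R35Q. This gives a catalysis-dependent, inhibitor-sensitive signal with both enzymes. Expect nanobody-only stabilization to fall about 50-fold and the USP7 fusion to lose about half its stabilizing activity. The cost for USP28 may differ.

1. Build active and dead R35Q fusions of each enzyme, together with a no-enzyme version. Do not add E103Q as well, because the double mutant loses the benefit of recruitment.
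2. Transfect each with the reporter, and include mCherry alone.
3. Dose duplicate wells with vehicle, candidates or a validated cell-active inhibitor of the relevant enzyme. For USP7, use 10 μM FT671 for at least 16 hours.
4. Measure the cells 24 hours after transfection. Bin them logarithmically by mCherry, fit four-parameter curves, and compare the mCherry needed to cross a GFP threshold set from untransfected cells.
5. Verify that the dead fusions are dark and the reference inhibitors work. If a dead fusion is dark but the inhibitor fails, check exposure and try reducing expression.

Only after these checks does a flat USP7 response support selectivity. Choose the compound that suppresses the USP28 signal at doses that leave the validated USP7 signal intact.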